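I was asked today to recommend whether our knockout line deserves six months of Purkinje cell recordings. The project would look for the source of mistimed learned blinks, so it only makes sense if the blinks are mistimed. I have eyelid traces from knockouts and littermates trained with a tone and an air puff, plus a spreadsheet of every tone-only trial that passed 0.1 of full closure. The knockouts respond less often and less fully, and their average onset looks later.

Before I commit anyone to the rig, I need to know whether that delay belongs to learned blinks. Stray lid twitches can clear 0.1 too. With fewer real responses, the knockouts will have proportionally more twitches in the spreadsheet, dragging onset and peak toward the center of the search window. Weak learning alone could produce the late average.

I will plot amplitude against latency by genotype, looking for large blinks peaking near the expected puff and small events strewn everywhere. My recommendation will rest on this model, run separately for onset and peak:

`latency ~ genotype + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Amplitude goes in trial by trial. Centering it within mice would leave the genotype gap unadjusted.

Then I will refit without amplitude, and again with a cutoff above the twitches, picked with genotypes hidden. If large blinks of comparable size are still late, I will back the recordings. If the delay disappears, I will call the case unproven, since adjustment can also conceal a real change in both size and timing. If the amplitudes hardly overlap, these data cannot settle it.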